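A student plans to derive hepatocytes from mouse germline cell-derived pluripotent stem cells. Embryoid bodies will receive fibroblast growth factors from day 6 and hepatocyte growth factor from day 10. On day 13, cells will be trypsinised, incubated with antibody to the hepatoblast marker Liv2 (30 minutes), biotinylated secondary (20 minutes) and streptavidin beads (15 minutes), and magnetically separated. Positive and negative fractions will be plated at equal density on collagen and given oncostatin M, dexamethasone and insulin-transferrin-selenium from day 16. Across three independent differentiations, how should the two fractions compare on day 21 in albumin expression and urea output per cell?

The Liv2-positive fraction should show higher albumin expression and greater urea output per cell in all three differentiations, although the margin will vary.

Liv2 selection enriches hepatoblasts, which mature in response to oncostatin M and dexamethasone. The negative fraction contains mostly other lineages, with some missed hepatic cells giving a low signal.

Could sorting itself spoil maturation? Trypsin and about an hour of labelling are brief stresses that both fractions experience, and the cells have three days to recover before maturation medium and eight before measurement. Bead binding is unlikely to erase hepatic commitment, so the positive fraction should remain clearly the more hepatocyte-like.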